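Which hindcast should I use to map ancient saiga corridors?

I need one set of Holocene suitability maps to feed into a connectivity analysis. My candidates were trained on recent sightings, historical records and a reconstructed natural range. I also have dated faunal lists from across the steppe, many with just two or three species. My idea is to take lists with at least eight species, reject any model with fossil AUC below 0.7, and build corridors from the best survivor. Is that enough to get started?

That rule could reject your most useful model, or base your corridors on a winner peculiar to one cutoff. Fossil AUC can be modest despite excellent modern fit, and removing short lists may lower it further.

The reason is that rich sites, including those without saiga, can be concentrated in areas predicted suitable. Filtering then strips out absences the model got right and presences it missed. Specificity, the true skill statistic (TSS) and AUC can go down while sensitivity and precision go up, all on identical maps. The evidence for this is thin and may not carry over to saiga, so choose your input as follows.

1. Freeze each threshold on modern data, and allocate fossils to every time slice their age ranges touch. Verify that your reconstructed range did not use the test fossils.
2. Split the sites into presences and absences. In each group, compare the percentage of rich and poor sites classed as suitable. If rich absences have the higher percentage, you will lose specificity. If rich presences do, you will gain sensitivity. Where richness is unrelated to suitability, cleaner absences might still help.
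3. Evaluate all sites first. Move the minimum up one species at a time towards eight, quitting earlier if either group gets too small. Keep a table of counts and prevalence.
4. From true and false positives and negatives, compute sensitivity = TP/(TP+FN), specificity = TN/(TN+FP), TSS = sensitivity + specificity − 1, precision = TP/(TP+FP), Sørensen = 2TP/(2TP+FP+FN), and F2 = 5TP/(5TP+FP+4FN).
5. Rank candidates within each cutoff and see whether the order holds. Higher prevalence alone can inflate the last three scores, so gains between cutoffs do not establish skill.
6. Prefer sensitivity, F2 and Sørensen, because eight species do not guarantee a real absence. Also inspect modern fit, fossil TSS and AUC, and the scores for saiga everywhere, since an overgenerous map can create spurious corridors.

Use the candidate that stays ahead and passes those checks. If the lead changes, build corridors from each contender and report where they disagree.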